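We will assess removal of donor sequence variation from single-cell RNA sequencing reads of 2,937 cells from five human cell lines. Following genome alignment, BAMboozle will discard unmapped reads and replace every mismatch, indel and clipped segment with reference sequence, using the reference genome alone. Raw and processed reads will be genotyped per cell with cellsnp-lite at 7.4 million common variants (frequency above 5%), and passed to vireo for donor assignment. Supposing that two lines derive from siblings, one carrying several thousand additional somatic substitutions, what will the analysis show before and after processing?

The expected reading is that raw reads will resolve into five donor groups, while processed reads will show essentially no alternative alleles and allow no meaningful assignment. The siblings should separate before processing, since they still differ at a large fraction of their variable sites. The somatic substitutions will contribute almost nothing, because few will coincide with the common variants being genotyped.

That blind spot could mislead us if rare or somatic variants survived outside the panel. For this to happen, however, removal would have to favour known sites, as masking from a variant list does. BAMboozle uses no such list. It rewrites each aligned read to match the reference, so a private substitution is treated exactly like a common polymorphism, and reads too divergent to map are discarded. The 7.4 million sites therefore provide a fair test of a process applied throughout the genome.

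The straightforward reading holds. Five distinguishable lines will become unassignable by genotype, and the somatic substitutions will be removed from the reads along with the inherited variants.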